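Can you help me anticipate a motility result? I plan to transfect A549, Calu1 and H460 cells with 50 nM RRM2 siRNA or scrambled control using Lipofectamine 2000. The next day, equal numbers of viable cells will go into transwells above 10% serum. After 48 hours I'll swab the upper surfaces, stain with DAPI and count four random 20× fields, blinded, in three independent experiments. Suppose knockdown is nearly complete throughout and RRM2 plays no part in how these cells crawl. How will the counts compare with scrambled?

The number of nuclei beneath a transwell membrane depends on how many cells cross, how often they divide before and after crossing, and how many survive and stay attached. Comparison with scrambled siRNA isolates motility only if those other contributions cancel. Lipofectamine exposure and handling should, because both arms share them.

Proliferation will not cancel. RRM2 is a subunit of ribonucleotide reductase, which supplies the deoxynucleotides for DNA replication, so nearly complete knockdown will stall cells in or around S phase. Seeding equal viable numbers matches the arms only at the start. Over 48 hours with access to 10% serum, A549 and H460 controls can double roughly twice, and the generally slower Calu1 roughly once or a little more. Serum-poor medium above the membrane would reduce this, but serum diffuses through, and cells that have crossed are bathed in it. Even one extra division in the controls would halve the relative knockdown count with identical crawling.

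Survival may widen the gap. The assay runs from about 24 to 72 hours after transfection, when sustained replication stress can cause death and detachment among cells that were viable at seeding. This is probably secondary to the arrest and will vary by line. DAPI counting cannot distinguish either effect from a failure to migrate.

The knockdown counts should therefore be clearly lower than scrambled, as a rough estimate a quarter to two thirds of control, with the growth effect probably larger in A549 and H460 than in Calu1. This would look like impaired migration despite normal motility. To separate the two, shorten the assay to about 6 to 12 hours if enough cells cross, or block division in both arms, and measure viable cell numbers in parallel wells over the same interval. Live tracking of individual cells would test crawling most directly and should show no difference.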